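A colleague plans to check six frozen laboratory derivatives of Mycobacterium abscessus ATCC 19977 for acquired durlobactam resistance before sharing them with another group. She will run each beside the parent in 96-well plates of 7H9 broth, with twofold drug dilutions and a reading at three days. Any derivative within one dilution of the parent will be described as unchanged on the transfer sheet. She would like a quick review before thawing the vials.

Durlobactam resistance in this background can be obvious on agar and all but invisible in broth. PonA1 loss raises the MIC over sixteenfold on five-day 7H10 plates, while three-day 7H9 shows a doubling at most. Certain other mutants rise four- to eightfold on agar and just twofold in broth. Her rule would pass both kinds as unchanged. The longer incubation may contribute to the difference.

She should pour 7H10 agar into 48-well plates, with doubling concentrations from 1 to at least 128 mg/L and drug-free wells. Each derivative and the type strain parent should be adjusted to an OD600 of 0.05 and spotted at 15 µL per well. After five days at 37 °C, the MIC is the lowest concentration with no visible growth. The parent should read about 8 mg/L, and a repeatable rise of fourfold or more makes a sensible working cutoff.

The transfer sheet should give the medium and reading day beside every value, and its resistance calls should come from agar dilution.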